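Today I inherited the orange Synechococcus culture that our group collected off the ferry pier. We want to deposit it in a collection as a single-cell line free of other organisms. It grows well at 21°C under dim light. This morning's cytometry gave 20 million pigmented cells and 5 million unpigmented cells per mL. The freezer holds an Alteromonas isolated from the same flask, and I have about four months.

These cells may need bacterial company, so diluting them alone into liquid could lose them. In a pour plate, their companions could swim to the colonies. I want live helpers below a membrane and well-separated cyanobacteria on top.

Heterotrophs are 20% of cells, which is workable. With r = 0.25 heterotrophs per cyanobacterium and λ = 1.25 cyanobacteria per spot, exp(−λr) predicts that 73% of spots will start clean.

I will prepare 0.3% low-melting-point agarose in seawater with Pro99 nutrients, 1 mM fresh sodium sulfite, and 6 mM sodium bicarbonate, stirring in growing Alteromonas to 100,000/mL at 35°C. Once it sets, I will add a 0.2 µm polyethersulfone filter and immediately spot 10 µL portions at 125 cells/mL.

The step I cannot rush is drying. The spots need 30–60 minutes in the hood, until no liquid remains for contaminants to swim in.

Separate undiluted control spots should grow within two weeks, and single colonies within four to six. If colony numbers approach λ, I have support for clonality. I will pick many and screen them with marine broth and SYBR staining, both before and after scale-up.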